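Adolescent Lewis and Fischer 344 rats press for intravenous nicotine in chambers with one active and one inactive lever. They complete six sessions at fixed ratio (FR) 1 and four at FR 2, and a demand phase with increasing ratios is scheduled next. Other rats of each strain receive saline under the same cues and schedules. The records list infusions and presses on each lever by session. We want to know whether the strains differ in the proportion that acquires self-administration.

A tally at FR 2 can exaggerate the strain difference. Splitting 80 presses evenly earns about 20 infusions there, but only two at FR 20. Discrimination may therefore appear only once price rises.

Pressing also occurs without nicotine, so define substantial intake as exceeding the upper 95% confidence limit of concurrent, same-strain saline infusions, mean + t × SD/√n, for n controls.

It follows that every rat above this limit should enter escalation. Count those newly reaching 2:1 active to inactive presses, within a prespecified window, as late acquirers. Evidence is limited, so compare tallies with and without them.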